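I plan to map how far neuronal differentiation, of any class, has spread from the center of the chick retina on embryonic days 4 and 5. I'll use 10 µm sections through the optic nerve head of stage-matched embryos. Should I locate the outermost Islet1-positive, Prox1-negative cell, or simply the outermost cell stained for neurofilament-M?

Best answer: With a traditional ganglion cell marker in such young tissue, it's sensible to ask what else it labels. A shared identifier lumps populations together, as when coarse bacterial typing counts a mouse's resident staphylococci as the strain you introduced. Indeed, precursors of every retinal neuron class transiently express neurofilament-M, and neither shape nor position separates them. For counting ganglion cells at these ages, you would need your first option.

But lumping only misleads when the answer depends on which class is which. You want any class, so an amacrine or photoreceptor precursor is a legitimate hit. You are also well past optic cup formation, before which dividing cells stain too. Use neurofilament-M, starting at 1:10,000, and report the front of neuronal precursors and young neurons of mixed type.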